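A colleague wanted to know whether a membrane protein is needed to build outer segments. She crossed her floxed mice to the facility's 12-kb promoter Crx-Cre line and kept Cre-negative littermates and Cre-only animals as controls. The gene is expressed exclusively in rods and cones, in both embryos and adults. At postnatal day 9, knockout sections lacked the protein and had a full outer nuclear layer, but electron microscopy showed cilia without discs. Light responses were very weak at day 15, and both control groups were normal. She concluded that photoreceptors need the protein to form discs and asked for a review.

Her conclusion is sound, and she can keep her driver.

The 12-kb line causes trouble when the floxed gene is also needed in the other places where it recombines, including the retinal pigment epithelium and parts of the brain. Deleting an essential housekeeping gene with it can bring retinal whorls, poor growth, and early death, which are easily mistaken for consequences of losing the gene in photoreceptors. Such a project calls for the 219-kb BAC-Crx-Cre.

Her gene, however, is expressed only in rods and cones. Cre will still excise it in pigment epithelium and brain, but those cells lose nothing that they were using. Rebuilding the colony with the BAC line would take months without changing the interpretation.

The ordinary requirements are also met. Section staining confirms that the protein is gone, and the Cre-only animals control for the transgene itself. Discs were missing while the photoreceptors were still present, so cell loss does not explain their absence. She should write up the result as a photoreceptor requirement for disc formation.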